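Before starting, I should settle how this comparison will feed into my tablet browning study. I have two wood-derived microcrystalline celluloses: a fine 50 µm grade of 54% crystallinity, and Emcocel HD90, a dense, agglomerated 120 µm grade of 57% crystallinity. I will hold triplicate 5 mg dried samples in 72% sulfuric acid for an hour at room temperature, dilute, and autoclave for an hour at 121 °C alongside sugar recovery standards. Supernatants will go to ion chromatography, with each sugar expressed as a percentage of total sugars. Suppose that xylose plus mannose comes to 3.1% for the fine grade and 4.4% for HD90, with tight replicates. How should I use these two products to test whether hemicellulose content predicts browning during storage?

The natural move is to call HD90 the high-hemicellulose material and see whether it browns faster. First, though, does 4.4% against 3.1% really mean it contains more?

Sugar destruction during autoclaving is covered reasonably well by your recovery standards. Crystallinity could affect digestion, but 54% and 57% are too close to make that a persuasive explanation. Tight replicates rule out much random error, although they would look just as good with a reproducible bias.

Particle structure worries me more. The concentrated acid must penetrate and dissolve the cellulose, because the dilute autoclave step does little to whatever remains crystalline. An hour at room temperature may suffice for the fine powder yet leave intact cores in dense 120 µm agglomerates. Accessible hemicellulose could still be released, while the undissolved cellulose is left out of the supernatant. Because you divide by total recovered sugars, missing glucose then looks like extra hemicellulose. Soluble standards would not reveal this, and a milligram or so of residue is easy to overlook.

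How much would have to be missing? With identical true compositions, recovering about 70% as much glucose from HD90 would turn 3.1% into 4.4%. That is plausible enough that I would not trust the ranking yet, although the difference could be real.

So I would first express each sugar per milligram of dry sample, using anhydrous sugar masses, and confirm that the totals approach the mass weighed in. Similar xylose and mannose yields with less glucose from HD90 would expose the artifact. If recovery falls short, grind both grades and extend the stirred concentrated-acid step until it is nearly complete.

Even a confirmed difference would leave you with two products that also differ in particle size, density and manufacture, any of which could affect browning. For the storage test, I would use the fine grade as a common base, add graded amounts of xylan and mannan, and hold formulation, compaction and humidity constant. Include HD90 at its verified content as a check on that trend, and do not label it the high-hemicellulose grade on the present percentages.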